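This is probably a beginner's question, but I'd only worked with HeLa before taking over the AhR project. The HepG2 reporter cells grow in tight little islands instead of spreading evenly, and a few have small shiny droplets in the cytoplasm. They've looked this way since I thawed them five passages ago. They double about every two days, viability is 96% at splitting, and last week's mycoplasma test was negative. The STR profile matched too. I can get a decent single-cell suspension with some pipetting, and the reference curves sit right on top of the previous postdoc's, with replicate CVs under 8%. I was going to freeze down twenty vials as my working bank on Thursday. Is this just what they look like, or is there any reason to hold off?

That's just what HepG2 cells look like, so go ahead on Thursday. They naturally grow in tight islands, and the shiny droplets are almost certainly stored lipid, which is common in liver-derived cells. Your growth, identity and assay checks are all reassuring.

Feed them on Wednesday and harvest at about 70 to 80% coverage, before the islands pile up. Freeze 1 to 2 million cells per vial in 1 mL of complete medium with 10% DMSO. Twenty vials need 20 to 40 million cells, so allow about four T75 flasks.

Use a controlled cooling container at −80 °C overnight, then transfer to liquid nitrogen. Thaw one vial a week later to check recovery and the reference curve, giving it a passage or two to settle first.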